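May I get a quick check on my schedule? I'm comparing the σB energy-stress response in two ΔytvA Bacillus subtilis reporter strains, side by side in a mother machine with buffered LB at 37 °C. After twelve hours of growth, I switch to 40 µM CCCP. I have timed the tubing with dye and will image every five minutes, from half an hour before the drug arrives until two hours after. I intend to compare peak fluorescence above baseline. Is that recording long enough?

Yes, two hours should be enough, and peak height is the right readout. A short recording fails when the inducer acts slowly, as mycophenolic acid does, taking roughly three hours to reach half of a sustained response. You are using CCCP, which blocks ATP production directly. Expect half-maximal fluorescence about 20 minutes after arrival, followed by a peak and a decline. Waiting several hours to score would miss the response you want.

Go ahead with your schedule. Set time zero from the dye measurement and average each lineage's earlier frames for its baseline. Plot the baseline-subtracted mean for each strain, locate each peak, and compare the heights across independent runs. Five-minute frames should resolve the reporter's rise and turnover.

Keep the usual DMSO and ΔrsbP controls, and check that dying cells or crowded channels are not supplying false peaks. If neither strain responds, check the dose first, since CCCP can need a higher concentration under flow than in flasks. A trace that rises and turns down within the recording confirms your window.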